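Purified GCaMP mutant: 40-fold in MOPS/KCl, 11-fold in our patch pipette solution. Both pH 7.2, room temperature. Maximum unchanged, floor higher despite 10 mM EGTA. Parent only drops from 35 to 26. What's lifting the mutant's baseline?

My best bet is magnesium, assuming your internal contains MgCl₂ or MgATP. EGTA binds it only weakly at this pH, leaving it free to bind the sensor's calmodulin. That can raise the floor severalfold without changing the maximum, and a single mutation can greatly alter the effect. Its size is hard to predict for a new mutant, so test it alongside the alternatives.

- For magnesium, add 0.5, 1 and 3 mM MgCl₂ to your MOPS/KCl zero buffer and look for a larger rise in the mutant than the parent. Compare that with the free magnesium in your internal, allowing for what ATP binds.
- If your recipe includes calcium, a mutant with higher affinity could be responding to that. At pH 7.2, 10 mM EGTA with 1 to 4 mM added calcium leaves roughly 15 to 100 nM free, and your higher floor takes only about 7% activation, against 1% for the parent. Trace contamination alone leaves around a nanomolar or less. If it's calcium, another 10 mM of pH-matched EGTA or BAPTA will lower the floor. Omit the added calcium when measuring the true minimum.
- The main anion or another ingredient may favor the bright, deprotonated chromophore without any metal binding. Replacing chloride with gluconate or methanesulfonate could do this, especially with mutations near the chromophore. The floor would then resist chelators, and the fix is to change that salt or calibrate in it.

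The quickest test is one plate with mutant and parent in pipette solution alone, with extra EGTA, and with 10 mM EDTA. A large drop with both chelators means calcium, a drop mainly with EDTA means magnesium, and no drop points to another ingredient. In that case, add each component singly to MOPS/KCl. Subtract protein-free blanks for each solution and recheck pH after additions, since metal binding releases protons.

If it is magnesium, 11 versus 26 is the better guide to relative performance in cells, since cytosol contains roughly 0.5 to 1 mM free. Measure fold change and Kd with about 1 mM free magnesium, including for any variants you set aside over modest differences, because the ranking can shift either way. Then compare the best with the parent in your cells.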